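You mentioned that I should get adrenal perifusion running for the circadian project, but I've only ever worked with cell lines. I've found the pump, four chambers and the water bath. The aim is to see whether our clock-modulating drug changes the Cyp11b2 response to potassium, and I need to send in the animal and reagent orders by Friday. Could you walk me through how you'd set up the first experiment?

I'd first establish the potassium response without drug. Order twelve C57BL/6 females aged 8 to 12 weeks, four for pilots and eight for the comparison, and allow a week or two to acclimatize. Don't substitute males to avoid the estrous cycle, since their fragments may show no Cyp11b2 induction at 5 mM potassium. Also order low-potassium chow, Krebs bicarbonate ingredients, glucose, BSA, carbogen, RNAlater, an RNA kit, an aldosterone ELISA, and qPCR assays for Cyp11b2, Tbp, Rplp0 and Nr1d1. Making your own buffer lets you get below the potassium in standard media.

Run the rig empty first, checking for leaks, 37°C in the chambers and matched flows around 0.2 mL/min. Prewarm and gas the buffer, since bubbles ruin runs.

Feed low-potassium chow overnight, which should lower baseline expression but may not be essential, and always cull at the same time after lights-on. Trim and halve both adrenals, putting one half in each chamber. Equilibrate for an hour at 3 mM potassium, then run 3, 5, 8 and 10 mM for two hours, balancing with NaCl. Collect effluent every ten minutes and save the tissue for qPCR, looking for roughly double the Cyp11b2 at 5 mM. If only aldosterone rises, extend to four hours.

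Then compare 3 mM with the lowest reliably effective concentration, each with vehicle or drug, counting each mouse as one replicate. Add drug during equilibration, or dose the mice beforehand if it needs to shift clock phase. If the rig misbehaves, static incubation works for an mRNA endpoint.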